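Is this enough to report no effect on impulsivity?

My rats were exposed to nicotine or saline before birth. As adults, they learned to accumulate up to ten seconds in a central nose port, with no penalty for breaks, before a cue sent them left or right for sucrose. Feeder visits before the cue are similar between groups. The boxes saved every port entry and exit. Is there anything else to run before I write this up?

So far you can say only that completed premature responses did not detectably differ. A rat that backs out, stops and pokes in again scores zero on your measure. Those aborted responses cost little effort and tend to outnumber completed ones severalfold, so an impairment could be sitting in your unscored exits.

Label every exit before the cue by what happens next. If the rat reaches a feeder early, it is a false alarm. If it comes straight back, it is a premature initiation. Choose duration limits for sensor chatter and wandering off with the group labels hidden, and filter gently.

After dropping correction trials, calculate both as events per trial for each rat, counting repeats. Plot them against scheduled hold, because differences may emerge only during long waits. Using a short/long split chosen in advance, model exposure, hold and their interaction, with sex, litter and repeated measures accounted for. Make sure a few rats aren't carrying the result.

Publish both measures whichever way they fall. If initiations rise, test locomotion separately before ruling out hyperactivity.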